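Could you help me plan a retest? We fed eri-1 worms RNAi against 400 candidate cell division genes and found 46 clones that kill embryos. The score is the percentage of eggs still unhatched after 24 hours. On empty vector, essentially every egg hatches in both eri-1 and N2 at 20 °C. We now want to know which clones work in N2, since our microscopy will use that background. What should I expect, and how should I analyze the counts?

Expect some clones to stay lethal, some to kill fewer embryos and some to show nothing. Knockdown is often weaker in N2, and hits chosen for high scores tend to score lower on repetition.

Leaving an RNAi-enhanced strain needs extra care when the measurement can move either way, as dye intensity can. A few hits may then change direction, possibly because knockdown differs in depth or in the tissues reached. Your controls already hatch almost completely, so no clone can push lethality appreciably below baseline. A hit that fails to transfer will simply lose its phenotype, and an ordinary retest is right.

1. Feed the 46 clones and empty vector to stage-matched N2 on three separate days, with eri-1 alongside to show that the bacteria still work.
2. Calculate unhatched eggs divided by total eggs for each plate.
3. Compare each clone with its own strain's control, treating plates as replicates and accounting for day.
4. Rank the confirmed clones by lethality in N2, and take the strongest to the microscope.

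A negative result in N2 does not show that the gene is dispensable.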